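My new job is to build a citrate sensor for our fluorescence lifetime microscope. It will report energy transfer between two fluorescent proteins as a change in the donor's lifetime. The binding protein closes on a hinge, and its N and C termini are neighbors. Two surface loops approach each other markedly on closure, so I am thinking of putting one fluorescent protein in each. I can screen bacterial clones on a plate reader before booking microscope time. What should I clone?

First, I should build a library with the fluorescent proteins fused to the termini, alongside the loop library. Energy transfer (FRET) depends on orientation as well as distance, whichever instrument reads it. In the ADP-binding protein ParM, fusion to the adjacent termini gives a working sensor with a modest signal, and more bacterial screening candidates than insertion into loops that close by about 20 Å. That ranking need not carry over to my protein, but if it does, cloning only the loops would skip the more productive design.

My order of work will be as follows.

1. I will use mTFP1 as donor and mVenus as acceptor. Crossing the native form and four circular permutants of each, which have relocated chain ends, gives 25 pairs. Both libraries get the same pairs.
2. I will screen equal numbers of clones with and without citrate at fixed pH. I need desalted lysates or purified protein, since the bacteria's own citrate could saturate a sensor.
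3. I will keep clones whose donor and acceptor emission peaks move reproducibly in opposite directions, whether FRET rises or falls.
4. I will purify the best and retest them beside a mutant that cannot bind citrate. If that mutant responds, I must fix the assay first. If neither library responds, I will check binding and change sites.
5. I will vary each linker of the best clones over three, five and seven residues.
6. I will measure donor lifetime while adding and removing citrate, to confirm a reversible FRET change.
7. I will titrate purified sensor with citrate, likely competitors and mixtures, then recalibrate on the microscope under my imaging conditions.

If the insertions respond better, they get the microscope time. If the terminal fusions match or beat them, I will keep those and refine their linkers.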